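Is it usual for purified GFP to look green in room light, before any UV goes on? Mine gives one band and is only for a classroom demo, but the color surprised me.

Yes, that's normal, and it's a good sign. GFP absorbs blue light from ordinary room lighting and emits green, so a reasonably concentrated solution looks yellow-green without UV. The color also tells you that the protein has folded and its chromophore has matured.

For the demo:

- Dim the room and put a tube of plain buffer alongside for comparison.
- Use a blue LED with an orange viewing filter for EGFP, or a long-wave UV flashlight, pointed away from eyes, for wild-type GFP or GFPuv.
- Heat a spare aliquot at 95°C for five minutes to show that the glow depends on folding.

Until then, keep it in the fridge wrapped in foil, or freeze aliquots if the class is more than a few weeks away.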